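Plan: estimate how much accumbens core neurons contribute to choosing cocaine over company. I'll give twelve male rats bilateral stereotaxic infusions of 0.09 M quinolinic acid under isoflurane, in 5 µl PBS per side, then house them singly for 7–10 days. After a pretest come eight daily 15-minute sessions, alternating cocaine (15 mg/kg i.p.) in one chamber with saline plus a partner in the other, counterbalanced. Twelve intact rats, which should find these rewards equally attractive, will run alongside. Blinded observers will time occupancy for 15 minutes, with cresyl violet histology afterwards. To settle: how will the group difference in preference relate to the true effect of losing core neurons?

My first concern is that intact controls miss the anaesthesia, needle tracks and possibly the isolation. A week or more of recovery should leave little effect from ordinary surgery. Isolation could matter more because it makes company more rewarding, so I'd match housing.

But is this an ordinary infusion? Five microlitres at 0.09 M delivers 450 nmol per side, roughly ten times a usual core lesion dose. The core occupies only a few cubic millimetres, while the fluid alone occupies five. Spreading through extracellular space, about a fifth of tissue volume, it could reach roughly 25 cubic millimetres. I'd expect damage to the shell, overlying striatum and probably the septum and ventral pallidum, with reflux and a real risk of seizures or death.

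That wouldn't simply exaggerate a core effect. Core loss plausibly weakens cocaine conditioning, whereas shell damage could weaken social reward and push the other way. Wider damage could impair movement or learning about either chamber. Since controls should already be indifferent, rats that learned nothing could even look normal. Cresyl violet would reveal the spread, but probably leave me no selective lesions to analyse.

So the group difference would measure broad forebrain damage, and could mask, reverse or inflate the true core effect, with no way to correct it afterwards. I'd pilot roughly 0.3–0.5 µl per side, infused slowly, confirm that the shell is spared, and then compare against identically housed, PBS-infused shams.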